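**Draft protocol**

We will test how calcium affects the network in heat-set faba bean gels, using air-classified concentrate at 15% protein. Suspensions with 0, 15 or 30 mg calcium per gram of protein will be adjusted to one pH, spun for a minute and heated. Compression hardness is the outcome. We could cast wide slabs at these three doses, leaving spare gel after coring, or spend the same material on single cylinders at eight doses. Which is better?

**Comments**

Calcium chloride's tendency to lower pH is the obvious worry, but your adjustment covers it.

What remains is that one reading stands for a property that only partly determines it. If another determinant changes with treatment, its effect is silently added. In habitat mapping, land cover scores fall where source maps disagree, so a species living in badly mapped country can seem to avoid nearly every habitat.

Your other determinant is trapped air. Eight doses could give a convincing downward curve that probably owes much to holes, and you would blame the protein. Calcium can make the unset suspension a weak gel that holds bubbles despite spinning. Heat enlarges them, while pressure setting would shrink them. Cast the slabs, because the spare gel lets you examine this.

1. Compress cores twice, recording hardness and cohesiveness.
2. On discs from the same slab, find the linear strain range and measure storage modulus at 1 rad/s.
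3. Slice the remainder and photograph whole cross-sections at each dose.
4. Suspect defects if hardness and cohesiveness fall while the modulus holds and voids grow. Infer weakening only if modulus and hardness both decline without visible voids.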